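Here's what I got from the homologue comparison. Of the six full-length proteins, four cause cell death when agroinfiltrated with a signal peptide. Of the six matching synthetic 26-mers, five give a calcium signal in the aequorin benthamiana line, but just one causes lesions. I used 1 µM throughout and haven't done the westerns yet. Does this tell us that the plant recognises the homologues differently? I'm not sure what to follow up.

Not yet. Five calcium responses suggest that most homologues carry an epitope the plant can detect. A free peptide can trigger early signalling without lesions even when the same sequence kills on a carrier protein, possibly because of stability or conformation. This may not hold for your family, so test it before calling those sequences nonlethal. Protein accumulation could also explain the differences, and a single 1 µM dose isn't comparable to days of continuous expression.

I'd follow up in this order:

1. Do the westerns, since the two inactive proteins may simply be unstable or poorly secreted. Sample at about 36 to 48 hours, before collapse, and include apoplastic fluid if possible. Tags can be cleaved in the apoplast, so a missing band isn't conclusive. If levels are low, try another tag or signal peptide.

2. Purify the six 26-mers from E. coli as fusions to His-tagged maltose-binding protein (MBP), leave the carrier attached, and check by mass that they're intact. Infiltrate at 1 µM beside identically purified MBP, a killing full-length fusion and the free peptides at 1, 5 and 10 µM, across at least six plants. If a fusion kills where its peptide doesn't, use fusions to compare cell death. If the lesion-forming peptide kills only when free, check for toxicity with a fresh batch.

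3. Run peptide calcium dose responses from about 0.1 nM to 10 µM, with flg22, solvent and a scrambled peptide as controls. A 1 µM dose may be saturating and hide large differences in potency. If the lesion-forming peptide is the most potent, a response threshold is plausible. Check the negative peptide's solubility and mass.

4. If differences persist, test in BAK1- and SOBIR1-silenced or knockout plants, or a receptor knockout if available. Different requirements would support different recognition routes, although shared co-receptors don't prove a shared receptor.

Meanwhile, line up the results by homologue. At least one protein that doesn't kill must have a calcium-positive peptide, and that is your most informative case. If it accumulates normally, swap its 26-residue region with that of a killing homologue to see whether cell death follows the epitope. If you can't equalise expression, compare purified proteins at equal molarity.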